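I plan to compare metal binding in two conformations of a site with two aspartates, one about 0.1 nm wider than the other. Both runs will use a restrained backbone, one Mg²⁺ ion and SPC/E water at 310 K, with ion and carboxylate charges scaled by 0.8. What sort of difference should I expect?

You are ranking two things under one inherited setting, which can shortchange whichever would be better served by another value. In enzymatic tagging of accessible DNA, for instance, the temperature that suits unfixed nuclei costs fixed ones some promoter signal.

That trouble requires candidates with different needs. It arises between Ca²⁺ and Mg²⁺, because 0.8 can underbind calcium to carboxylate while treating magnesium acceptably. Your runs, however, contain the same ion and the same binding groups, so there is no second metal to be put at a disadvantage.

Go ahead with 0.8 in both, and subtract the binding free energies as usual. The wider conformation may well hold Mg²⁺ more weakly, perhaps by a few kJ/mol, although evidence on the size is thin and your site's geometry will decide it.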